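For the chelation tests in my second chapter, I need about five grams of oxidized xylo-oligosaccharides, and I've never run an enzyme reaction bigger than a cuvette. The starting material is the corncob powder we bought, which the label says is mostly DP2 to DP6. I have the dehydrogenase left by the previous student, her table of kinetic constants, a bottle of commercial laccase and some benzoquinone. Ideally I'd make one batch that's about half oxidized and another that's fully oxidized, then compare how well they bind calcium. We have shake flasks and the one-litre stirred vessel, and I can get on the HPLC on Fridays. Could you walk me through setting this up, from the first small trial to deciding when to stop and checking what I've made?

Start with 10 mL, and follow conversion by base consumption, since each oxidation yields one acid.

- Try 20 g/L sugar, 1 mM benzoquinone (toxic, so weigh in a hood), 0.5 U/mL freshly assayed dehydrogenase and 2 U/mL laccase, shaken at 30 °C.
- Titrate to hold pH 5.5 to 6. Avoid citrate and phosphate, which bind calcium.
- Scale to 600 mL in the aerated vessel. Assuming DP3, expect roughly 29 mL of 1 M NaOH, but check against measured reducing ends.
- Continue until fresh enzyme causes no further uptake.
- Heat for 10 minutes at 90 °C, ultrafilter, extract the mediator with ethyl acetate and freeze-dry.
- For the half-oxidized batch, blend equal moles of product and similarly processed starting powder. Longer chains may oxidize first in a mixture even if their tabulated kcat/Km values are similar, so stopping at 50% could confound oxidation level with chain length.

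Freeze samples for Friday's HPLC to confirm conversion at each length. If you'd rather stop halfway, first check in the trial that each sugar and its acid show similar conversion at that point. Include unoxidized powder and a sugar-free reaction as binding controls.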